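On a quick reading, I would take a hundredfold drop in phage plaques after sanitizer treatment to mean that 99% were destroyed. But polymeric biguanide can clump these bacterial viruses while leaving them intact. A whole clump clears just one spot in a bacterial lawn, so the kill is overstated.

Purified lentiviral gene delivery vectors also cluster, probably through sugars on their envelopes. Light scattering sizes each cluster as one particle, and reports something several times wider than a single virus. Neither method sees inside a group, so the objects it reports aren't the units I care about.

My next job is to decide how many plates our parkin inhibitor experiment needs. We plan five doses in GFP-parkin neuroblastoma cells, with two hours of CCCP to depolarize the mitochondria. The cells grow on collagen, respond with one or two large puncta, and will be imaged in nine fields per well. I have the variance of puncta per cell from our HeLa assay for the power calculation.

That calculation assumes that more material means more objects. Once material pools, it doesn't. A punctum is my plaque or scattering particle, and the parkin-coated mitochondria inside are the viruses. An inhibitor could withhold much of the parkin and still leave one spot. Unlike the sanitizer, it would look weaker than it is, and extra plates wouldn't remove that bias. Nor can I disperse these clusters, since they belong to the response.

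So the readout comes before the plate number. Counts may separate CCCP from vehicle and still miss partial inhibition. For each cell I'll use summed punctum area, and mean punctum fluorescence divided by that of the remaining cytoplasm. Cells without puncta get zero area and no ratio, and I'll report their frequency. I'll pilot no, submaximal and full stimulus, check that the middle condition reads in between, and calculate replication from the scatter in area and intensity.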